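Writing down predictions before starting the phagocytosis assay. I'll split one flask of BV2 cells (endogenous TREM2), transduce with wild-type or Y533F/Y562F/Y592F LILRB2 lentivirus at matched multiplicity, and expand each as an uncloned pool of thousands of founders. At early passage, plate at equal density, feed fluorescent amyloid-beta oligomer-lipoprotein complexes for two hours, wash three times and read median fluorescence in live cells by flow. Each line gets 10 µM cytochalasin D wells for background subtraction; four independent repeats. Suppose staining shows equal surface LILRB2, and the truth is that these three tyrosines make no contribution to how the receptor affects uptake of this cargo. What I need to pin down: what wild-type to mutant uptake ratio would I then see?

Under the stated assumption, the two lines display equal amounts of receptors with identical extracellular domains, and their only designed difference has no effect on uptake. Any cargo binding or tyrosine-independent action of LILRB2 is therefore shared. A ratio away from one would require some other systematic difference between the pools.

One candidate is endogenous TREM2, which promotes uptake of amyloid-lipoprotein complexes and could differ between separately derived lines. This would be a serious concern with single clones. Here, however, both pools come from one flask, receive matched viral doses and contain thousands of founders, so variation in starting expression and integration site averages out. As a rough illustration, 50% variation between cells, averaged over 2,500 founders, leaves about 1% variation in the pool mean. Unequal growth would enlarge that somewhat, but early passage gives little opportunity for a few clones to take over. A misleading uptake difference of 20 to 30% would probably need a TREM2 shift at least that large, and nothing in this design is likely to produce one.

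Surface cargo that survives three washes is another consideration, since flow cytometry counts it along with internalised material. Equal surface LILRB2 should give similar binding, and each line's cytochalasin D wells approximately remove that contribution along with autofluorescence. The subtraction also removes any uptake that resists the drug, but it does so in both lines and would not create a difference between them.

The expected wild-type to mutant ratio of background-subtracted median fluorescence is about 1.0, with the four repeats scattering around that value. Both lines might differ from parental BV2 cells through effects of LILRB2 that do not require these tyrosines, but they should match each other.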